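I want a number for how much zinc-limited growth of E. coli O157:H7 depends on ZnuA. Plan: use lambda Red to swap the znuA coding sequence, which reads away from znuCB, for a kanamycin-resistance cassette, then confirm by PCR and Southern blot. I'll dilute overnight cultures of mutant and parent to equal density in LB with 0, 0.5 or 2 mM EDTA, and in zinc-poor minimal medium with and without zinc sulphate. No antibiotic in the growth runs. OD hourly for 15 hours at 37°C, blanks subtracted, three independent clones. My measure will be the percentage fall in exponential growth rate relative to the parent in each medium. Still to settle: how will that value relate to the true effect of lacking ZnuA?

If I imagine this number turning out wrong despite a clean PCR and Southern blot, I have to look at expression around the insertion, because those checks only show that the DNA is arranged correctly. Could the cassette have disabled znuC and znuB as well?

Since znuA reads away from znuCB, the cassette cannot interrupt their transcript by ordinary polarity. Their promoter lies close by, so I would keep the intergenic region intact, but a coding-sequence replacement should largely spare it. Even if their expression did change, it would inflate my number only if ZnuB and ZnuC imported appreciable zinc without ZnuA. They depend on that binding protein to deliver the metal, so further damage to an already inactive transporter should add very little. An effect on the downstream cell-wall endopeptidase gene, mepM, is also conceivable, but its function overlaps with that of other enzymes, and I would expect any contribution to be small beside the loss of high-affinity zinc uptake.

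I also wonder whether EDTA, which binds other metals and stresses the outer membrane, could produce a defect unrelated to zinc. The parent faces the same treatment, though, and my minimal medium with and without zinc sulphate tests zinc dependence directly. A mutant that matches its parent in plain LB and recovers with added zinc would leave little room for a general cassette burden or an unrelated defect.

I therefore expect the percentage fall to be a fair estimate of the true effect of lacking ZnuA in each medium. It should be near zero in plain LB and zinc-supplemented minimal medium, and substantial under zinc limitation, with a larger fall at 2 mM than at 0.5 mM EDTA. I would go ahead as planned and report each value with its medium. Complementation would be a useful confirmation, but I would not expect it to change the number.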